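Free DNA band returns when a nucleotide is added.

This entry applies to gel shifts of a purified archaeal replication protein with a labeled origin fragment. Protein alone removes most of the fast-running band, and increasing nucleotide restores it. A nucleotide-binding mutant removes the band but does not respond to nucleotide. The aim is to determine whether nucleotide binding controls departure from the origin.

Possible causes: The nucleotide may weaken origin binding, or it may prevent nonspecific protein-DNA precipitation. Both restore free DNA, and both fail in the mutant. Evidence for the precipitation effect is limited and its frequency is unknown, so test your own preparation.

Diagnosis: Load equal probe and image the entire gel, including wells. Scale free DNA, discrete complex, well material and smear to the DNA-only lane total. Treat the balance as missing, which scaling within each lane would conceal. Suspect solubilization when well or missing material declines but complex does not. Confirm by checking whether unrelated DNA also disappears and whether nucleotide keeps more label in the supernatant after centrifugation.

Remedy: Lower the protein concentration or adjust salt or detergent until spinning removes little. Determine Kd in cleared solution without nucleotide, with saturating nucleotide and with a nonbinding analogue. Report weakened binding only when the fold increase clearly exceeds replicate uncertainty and the analogue's effect.

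Exception: The free band remains a valid readout if binding is specific, wells are clear, signal is conserved and lost complex explains the gain.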